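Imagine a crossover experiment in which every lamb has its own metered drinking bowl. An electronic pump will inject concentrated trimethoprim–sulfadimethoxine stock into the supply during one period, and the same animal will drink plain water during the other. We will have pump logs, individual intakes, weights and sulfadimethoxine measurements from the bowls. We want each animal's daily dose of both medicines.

All that metering cannot tell you whether trimethoprim arrived. In one pumped trough system, most of it can disappear while sulfadimethoxine remains near target, so anticipate that possibility with bowls. Precipitation is the likeliest explanation, although binding to pipes or biofilm remains possible.

Set the labelled ratio aside. Measure both compounds in the bowls before daily renewal and at 1, 4, 8 and 12 hours, then multiply each concentration by the corresponding intake per kilogram and sum over the day. Trimethoprim can also linger for days, so keep sampling through the washout.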